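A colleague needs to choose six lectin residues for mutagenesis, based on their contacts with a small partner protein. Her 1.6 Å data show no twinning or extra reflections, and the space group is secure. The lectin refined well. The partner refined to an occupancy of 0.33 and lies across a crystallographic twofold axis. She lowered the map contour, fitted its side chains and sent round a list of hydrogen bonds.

Rebuild before choosing mutants, because those side chains were fitted to two superimposed orientations. Temporarily triple an axis that allows clash-free packing under the same symmetry. Include three translated lectins and one partner, all fully occupied. If that axis is a, reindex as (3h, k, l). Crucially, extend the existing free-R flags to unmeasured reflections, so that REFMAC5 fills them in and separates the orientations. Keep the lectin copies identical while rebuilding. Collapse to the true cell, restore the partner's 0.33 occupancy and refine. Filled maps flatter the model, so check rotamers and difference density before listing contacts again.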